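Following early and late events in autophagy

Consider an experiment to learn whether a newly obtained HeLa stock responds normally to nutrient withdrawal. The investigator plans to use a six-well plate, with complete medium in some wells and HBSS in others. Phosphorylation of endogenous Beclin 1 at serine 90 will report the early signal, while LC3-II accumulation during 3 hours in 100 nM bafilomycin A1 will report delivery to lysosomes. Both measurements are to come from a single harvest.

Reserve a fed well and a starved well that receive only vehicle, and judge the early signal from these. Give a matching pair bafilomycin. Flux is then the difference in loading-normalized LC3-II between drug and vehicle for each medium, while starvation signaling is the change in phospho-S90 per total Beclin 1 between the vehicle wells.

It may seem that a lysosomal inhibitor should leave an upstream event untouched. In fact, this routine exposure induces S90 phosphorylation in fully fed HeLa cells. Taking those cells as the baseline can make a healthy stock appear sluggish. The drug response requires reactive oxygen species. Its kinase remains unidentified, although MK2 and MK3 account for most of the starvation response at this site.

The two remaining wells can hold a separate control. Pretreat fed cells with 5 mM N-acetylcysteine for 1 hour, then culture them with or without bafilomycin. The scavenger blocks the drug-induced band. Since it has not been shown to spare flux or starvation signaling, leave it out of the four main wells and assess the stock from those.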